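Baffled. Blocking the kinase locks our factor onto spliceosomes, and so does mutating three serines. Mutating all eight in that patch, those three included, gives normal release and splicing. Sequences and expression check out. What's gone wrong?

Probably nothing. My bet is that the extra five mutations loosen binding enough for the factor to do its job and leave without phosphorylation. A normal 8A therefore doesn't overturn your 3A and inhibitor results. Try the inhibitor on 8A, ideally with endogenous factor depleted. Continued release would support a bypass.

1. The five serines may help grip the spliceosome, so losing them weakens binding. Compare salt resistance of binding, and restore them in groups to find which bring back trapping.
2. A second kinase may phosphorylate those five to promote retention. Check 3A by Phos-tag or mass spectrometry.
3. The 8A protein may load poorly while endogenous factor does the splicing. Depletion will expose this, so confirm recruitment and rescue.

If the inhibitor still traps 8A, look for kinase targets outside the patch or on a partner. Either way, make the complementary 5A mutant, which should release normally if my bet is right. Keep 3A as your main mutant and add the matching 3E, which should release even with the kinase blocked, although mimics can fail.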